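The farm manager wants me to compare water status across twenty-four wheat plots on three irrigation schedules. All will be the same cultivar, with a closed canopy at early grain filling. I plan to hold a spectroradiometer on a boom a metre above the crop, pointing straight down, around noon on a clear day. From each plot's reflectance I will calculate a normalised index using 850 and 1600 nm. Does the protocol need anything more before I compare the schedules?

A hasty comparison of wheat spectra can report a water difference that is really a difference in which side of the leaf was clipped. In durum flag leaves, the lower face reads wetter on 1600 nm indices, so leaf-clip work calls for one recorded face.

My sensor, though, will be a metre above the crop. Nobody will clip a leaf or choose a side. The instrument will see many leaves at their natural angles, together with stems and ears, and that standing canopy is what I want to measure. There is no face to record, and turning over sample leaves would give me no correction to apply to it.

What I need is ordinary canopy practice. I will keep the height and viewing angle constant, take frequent white-panel references, and alternate among schedules so that changing light does not favour one. I will average several views per plot and calculate (R850 − R1600)/(R850 + R1600) from the reflectances. Then I will compare the schedules on that canopy index, with plots as replicates.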